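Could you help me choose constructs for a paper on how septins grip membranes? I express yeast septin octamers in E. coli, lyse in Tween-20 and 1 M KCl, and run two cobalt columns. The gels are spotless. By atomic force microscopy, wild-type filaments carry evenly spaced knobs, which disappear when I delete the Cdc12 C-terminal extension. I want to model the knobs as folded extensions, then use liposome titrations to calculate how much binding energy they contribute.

Both goals depend on what the knobs contain. Bacterial lipid can apparently survive a purification like yours, since salt leaves hydrophobic contacts intact. Lipid held by the extension would repeat along the filament and vanish with the deletion, all without affecting your gel.

1. Extract both constructs and a buffer blank with chloroform and methanol. Check by mass spectrometry for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and Tween.
2. Assay phosphorus in the washed organic phase, which excludes septin-bound nucleotide. Include standards and a lipid recovery spike, and calculate moles of phospholipid per mole of octamer.
3. If you find lipid, wash the immobilized protein with CHAPS before tag cleavage. Remove the detergent, repeat the assay and confirm that the octamers are intact.
4. Image again. Knobs that disappear and return with added lipid should not be modeled as folded domains.
5. Titrate once both constructs have low, similar loads, ideally below one lipid per binding site.

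Occupied sites could weaken wild-type binding and shrink your calculated energy difference. That effect is untested, so compare affinities before and after stripping.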